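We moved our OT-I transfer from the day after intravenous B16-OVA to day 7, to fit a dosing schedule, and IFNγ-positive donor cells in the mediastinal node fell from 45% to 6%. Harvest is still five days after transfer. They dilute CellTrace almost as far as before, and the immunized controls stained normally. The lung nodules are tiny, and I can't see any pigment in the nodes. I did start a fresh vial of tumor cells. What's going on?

My best bet is that the timing changed the priming. The day 1 response is probably an injection artifact, with dying tumor cells supplying a burst of antigen and inflammatory signals. By day 7, even tiny nodules supply enough OVA, but dendritic cells probably present it with little costimulation or IL-12, possibly under Treg restraint. That supports division but poor effector differentiation, and it needs no tumor in the node. This doesn't hold in every model, so check it in yours.

The fresh vial comes second. It may express less OVA, which CellTrace can hide because OT-I cells divide on very little antigen. Check both stocks for mycoplasma, since a contaminated old stock could have acted as an adjuvant, and compare OVA presentation by staining with 25-D1.16 after overnight IFNγ. Reselect or rethaw if it is low.

To separate these, stagger injections of the new stock, then transfer one OT-I preparation into day 1 and day 7 hosts together. If day 1 returns to about 45% and day 7 stays low, it's timing. If both are low, suspect the vial. Restimulate with SIINFEKL and brefeldin for five hours, compare IFNγ within matched divisions, and add CD25, granzyme B and TCF1. Sample lung too, in case effectors have left.

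If your schedule needs day 7 effectors, give SIINFEKL with poly(I:C) and anti-CD40 at transfer, or use preactivated cells. If the drug is meant to rescue priming, day 7 is probably the better model, with day 1 kept as a positive control.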